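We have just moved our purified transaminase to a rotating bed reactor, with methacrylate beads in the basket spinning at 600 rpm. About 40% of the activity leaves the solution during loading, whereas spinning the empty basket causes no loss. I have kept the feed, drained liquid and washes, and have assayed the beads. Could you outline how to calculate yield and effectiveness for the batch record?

Ordinarily that 40% would be recorded as yield, but it may include dissolved enzyme inactivated by agitation with the beads. An empty basket cannot test this. Real binding could be around half as much, and you need protein data to tell.

Measure total protein in the feed (P₀) and in the drained liquid plus washes (P₁), blanking with buffer spun with beads. Make sure nothing has precipitated. Record yield as (P₀ − P₁)/P₀ and effectiveness as total bead activity/[(P₀ − P₁) × feed specific activity]. Label the 40% as apparent.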